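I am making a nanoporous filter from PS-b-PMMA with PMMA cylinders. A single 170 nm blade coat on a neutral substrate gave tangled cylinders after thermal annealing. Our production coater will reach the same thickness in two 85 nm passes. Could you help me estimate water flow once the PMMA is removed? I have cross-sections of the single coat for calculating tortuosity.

Measure tortuosity on a two-pass film, because its pores may run differently. Each coat apparently microphase-separates before the boundary heals, and that early orientation can survive a long anneal. First confirm that the second pass roughly doubles the thickness. Then anneal a lone 85 nm coat. If its cylinders stand upright, predict that both layers will do likewise and fuse into continuous channels, with tortuosity near one. The evidence for this is qualitative, so check continuity in a cross-section of the annealed stack before calculating flow.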